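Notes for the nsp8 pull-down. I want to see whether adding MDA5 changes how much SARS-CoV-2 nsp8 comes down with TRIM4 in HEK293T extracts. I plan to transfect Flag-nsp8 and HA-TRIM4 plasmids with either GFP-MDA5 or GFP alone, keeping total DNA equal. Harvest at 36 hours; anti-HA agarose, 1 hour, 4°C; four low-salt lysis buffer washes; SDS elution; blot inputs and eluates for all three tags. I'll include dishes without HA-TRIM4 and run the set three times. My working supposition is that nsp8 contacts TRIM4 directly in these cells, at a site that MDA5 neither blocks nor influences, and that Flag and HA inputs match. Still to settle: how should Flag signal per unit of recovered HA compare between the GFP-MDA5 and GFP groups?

The first thing I'd consider is whether tags and overexpression create associations that wouldn't occur during infection. Transfected proteins can reach roughly micromolar levels, perhaps ten to a hundred times those of endogenous signalling proteins, which is enough to populate weak complexes. That limits what you can claim about infected cells. However, you are supposing a direct contact in these cells, and both groups have the same tagged bait and prey at matched levels, so it shouldn't shift your comparison.

Next, something could run out or fall off. A dish might yield roughly 1 to 10 µg of HA-TRIM4, comparable to the capacity of a typical bead aliquot, but saturation would limit bait and attached prey together. Dissociation matters more for yield: a complex with a one-minute half-life would barely survive fifteen minutes of washing, whereas one with a one-hour half-life would mostly remain. If MDA5 doesn't influence the contact, both groups lose the same fraction.

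Finally, MDA5 could carry extra nsp8 onto the beads by binding both proteins, without touching the direct site. That route would have to be comparable to direct binding to matter. For illustration, if 10% of recovered TRIM4 held nsp8 directly, another 10% held MDA5, and a tenth of that MDA5 held nsp8, Flag would rise by only 10%. Doubling it would take abundant MDA5 recovery and two contacts that both survive washing, and nothing you describe requires that.

On your supposition, I'd expect Flag per unit of recovered HA to be about the same in both groups, giving a GFP-MDA5/GFP ratio near 1, provided the bands are in the linear range and clearly above the no-HA-TRIM4 control. Differences of roughly 20 to 30% are within ordinary blot scatter. GFP-MDA5 may also appear in the eluate, which is compatible with unchanged nsp8 binding.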